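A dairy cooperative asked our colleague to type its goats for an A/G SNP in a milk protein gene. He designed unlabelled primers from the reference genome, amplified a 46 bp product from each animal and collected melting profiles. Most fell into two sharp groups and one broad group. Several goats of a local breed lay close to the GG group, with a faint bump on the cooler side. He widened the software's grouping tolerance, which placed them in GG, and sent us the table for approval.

This table may report AG goats as GG, undercounting the A allele and misleading the breeders. The faint bump could be the remains of a heterozygote's shoulder.

Primers occupy most of a 46 bp product, so any neighbouring variant within it probably lies under one. If the chromosome carrying A has such a mismatch, it can start amplifying late. This can happen even at the 5' end, where extension still works but annealing is weaker. Later copies match the primer, yet they never recover the lost ground.

The shoulder comes from heteroduplexes, whose theoretical share is 2p(1-p) when one allele makes up a fraction p of the product. That is 50% at balance but only 18% at 90:10. Widening the tolerance hides this warning.

We asked him to do the following.

1. Restore the original grouping and inspect normalised and derivative plots for about two dozen goats covering all the breeds. Flag anything beyond one heterozygote shape and two homozygote curves.
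2. Repeat the flagged samples to rule out loading errors, leaving persistent oddities uncalled.
3. Use outside primers to sequence roughly 500 bp centred on the SNP from an odd goat, a clear AG and a clear GG. Compare both binding sites with the assay primers. Reading the short product would reveal nothing there, because the primers have overwritten those bases.
4. Retire the assay if either site varies. Since the cooperative needs this particular SNP, type it by sequencing, or align the herd's sequences, move the whole primer clear of variants and validate again.
5. Confirm the final assay with replicates and sequences from each group, including apparent homozygotes, which could conceal complete dropout. Do this again for new breeds.

Support for the 5' effect is thin, and some such mismatches will be harmless. The longer reads will show what these goats actually carry.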